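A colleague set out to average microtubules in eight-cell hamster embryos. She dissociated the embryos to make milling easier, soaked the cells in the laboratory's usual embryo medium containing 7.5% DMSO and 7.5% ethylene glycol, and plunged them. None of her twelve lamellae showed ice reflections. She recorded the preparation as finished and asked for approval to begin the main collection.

Approval should wait for one more freezing session. The absence of reflections shows that she used enough cryoprotectant, but it cannot show whether she used too much. Any excess narrows the contrast between tubulin and its surroundings, which is the signal that alignment relies on.

Mouse cells suggest that she has room to come down. The intact embryo takes 7.5% of each compound, yet separated 6/8-cell blastomeres need only 2.33%, about a third. At 1.75%, their vitrification is incomplete.

Those values are unverified for hamster, so she should measure her cells against the mouse diameter of 35 µm and bracket the dose. After 3 minutes in 1.75% of each, she can give separate batches 3 minutes in 1.75%, 2.33% or 3.5%, then plunge them well spaced. The weakest mixture that repeatedly yields vitreous lamellae becomes her recipe. If none does, she should move upward.

The size of the benefit is uncertain. She can judge it by viewing old and new tomograms of similar thickness and defocus side by side.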